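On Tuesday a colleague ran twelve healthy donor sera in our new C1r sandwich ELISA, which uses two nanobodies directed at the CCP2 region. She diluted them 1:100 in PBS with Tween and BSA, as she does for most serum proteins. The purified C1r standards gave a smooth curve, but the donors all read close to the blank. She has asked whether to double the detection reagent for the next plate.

More detection reagent is unlikely to help. Healthy serum at that dilution contains hundreds of nanograms of C1r per milliliter, and her curve shows that the reagents work. The likely trouble is that serum C1r is packed into C1 with C1q and C1s, where even tight binders may not reach it. Calcium holds that assembly together, and merely diluting in PBS without added calcium cannot be trusted to undo it.

She should repeat the plate using PBS, 0.05% Tween-20, 0.5% BSA and 5 mM EDTA for the standards, the 1:100 sera and all further dilutions. Capture should run for two hours at 37 °C before washing and detection.

The masking explanation is an inference, so she should also load one serum and purified C1r without EDTA. An improvement with EDTA in serum alone would support it. Before she reports concentrations, her dilutions should agree after correction, additional EDTA should make no difference, and both C1s and C1r-depleted serum should stay near blank.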